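An eye specialist would naturally trust a gap that appears in several optical slices. But conventional scanners detect only one polarization of light, and collagen can change it, leaving intact tissue dark in every view.

My other reading concerned antibody-based maps of proteins bound to DNA. Two such maps can omit the same occupied sites near gene starts, possibly because the machinery there gets in the way. Each time, looking again leaves the blind spot in place.

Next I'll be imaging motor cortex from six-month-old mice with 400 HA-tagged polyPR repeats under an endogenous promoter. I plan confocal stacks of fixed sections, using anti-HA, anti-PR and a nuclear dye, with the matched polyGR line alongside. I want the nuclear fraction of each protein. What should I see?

My antibodies are like two slices from one scanner, because both rely on enough epitope being accessible, and darkness could pass for absence. In these mice I expect cytoplasmic polyGR and no polyPR signal with either antibody, despite the nuclear pattern of short, overexpressed polyPR. Unlike the eye artifact, this has no settled cause or demonstrated imaging fix.

So I'll establish expression first, by quantitative RT-PCR across an upstream junction into the shared tag, and by sandwich immunoassay on unfixed cortex extracted in RIPA with 2% SDS. I'll calculate nuclear fractions only where staining exceeds wild type. Otherwise I'll show the blank images beside the transcript and lysate results.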